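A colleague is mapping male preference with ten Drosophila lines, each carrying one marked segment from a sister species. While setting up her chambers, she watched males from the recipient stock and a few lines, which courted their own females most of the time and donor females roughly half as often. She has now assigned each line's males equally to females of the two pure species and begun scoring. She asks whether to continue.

Most people would start by offering the two pure species, and here that is the right choice. It fails when males reject donor females so completely that a single segment can change preference without producing any courtship. In that case, F1 hybrid females provide a milder target on which the change can register. Her males already court donor females appreciably, so the response has room to rise or fall. Breeding hybrids would add work she does not need.

She should carry on, using a fixed criterion such as courtship in at least three of 30 minutes. For every line, she should subtract the fraction courting recipient females from the fraction courting donor females. Fisher's exact test, with Holm correction over the ten lines, will show whether any positive difference supports a reversed preference.

The other marked lines make the fairest reference, since carrying a segment or marker may lower courtship generally. Promising lines should then be repeated with fresh males and the same two kinds of female.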